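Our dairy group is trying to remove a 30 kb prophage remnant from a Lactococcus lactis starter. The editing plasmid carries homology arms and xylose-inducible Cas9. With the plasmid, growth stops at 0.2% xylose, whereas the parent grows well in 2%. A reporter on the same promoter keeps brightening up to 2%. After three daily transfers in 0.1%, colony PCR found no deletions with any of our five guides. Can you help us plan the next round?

Start with the same guides and change the induction. You chose 0.1% so that cells could multiply while making Cas9, which may leave too little enzyme for a modest guide. Cells can often withstand several times the arresting dose for one generation and resume growing once it is removed. Your parent tolerates more xylose and your promoter has room to respond, so this deserves a try before any cloning.

1. Grow the strains under selection without xylose, then wash them.
2. Resuspend in fresh medium with 1% xylose, five times the arresting level, for one uninduced doubling time. Include 0.5% and 1.5%, an uninduced culture, and your existing protocol.
3. Wash again and spread on xylose-free agar.
4. Count survivors and screen by PCR with primers outside the arms, sequencing the positives. About 300 colonies give a 95% chance of catching a 1% event.
5. Adopt the dose with the highest confirmed frequency that leaves enough colonies.

Support for this approach is slim and comes from another species, so let your controls decide. If homologous repair is the bottleneck, extra Cas9 will not fix it.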